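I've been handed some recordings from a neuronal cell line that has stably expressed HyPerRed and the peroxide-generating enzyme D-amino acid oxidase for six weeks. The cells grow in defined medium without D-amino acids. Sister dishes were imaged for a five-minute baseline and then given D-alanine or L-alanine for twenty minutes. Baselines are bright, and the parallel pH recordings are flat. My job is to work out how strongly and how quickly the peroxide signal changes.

The detail that matters is that the enzyme first received its substrate on the microscope. Six weeks with a peroxide generator sounds like chronic stress, and days or weeks of disturbed redox metabolism may put out a protein sensor. If these cells had been fed D-alanine throughout, I'd want to verify the sensor's response in each group over time and have an independent damage stain for the end.

But the growth medium supplied no substrate, and the sister dishes had the same history until the recording began. Neither group has had a long period of stress in which to lose more sensor than the other. I can use the ordinary analysis.

I'll subtract background, take each cell's mean baseline as F0, and calculate (F − F0)/F0. Then I'll average cells within each dish and compare D-alanine with L-alanine, treating dishes as the replicates. For responding dishes, I'll also report the time to half of the peak. With pH steady, I'll read a rise specific to D-alanine as increased peroxide.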